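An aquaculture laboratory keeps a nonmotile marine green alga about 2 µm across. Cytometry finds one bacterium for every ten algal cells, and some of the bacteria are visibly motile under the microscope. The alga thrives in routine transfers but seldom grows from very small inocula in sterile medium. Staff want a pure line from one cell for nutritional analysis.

**1. Most people would first pick colonies from a pour plate. Why might that disappoint?**

Motile bacteria can travel through soft agar and reach the colonies. Liquid dilution is also unpromising, since the failure of small inocula suggests that the alga may need bacterial support. A membrane over living helpers allows chemical exchange without contact, and drying its surface stops accompanying bacteria from swimming. This is a picocyanobacterial technique, so its suitability for this alga must be checked with controls.

**2. How should the staff set it up?**

They should start with bacteria below half of all cells, and ideally below a tenth, as here. They grow a helper, perhaps from the culture itself, to mid-exponential phase in marine broth. Next they boil 0.3% low-melting-point agarose in sterile seawater, adding Pro99 nutrients, fresh sodium sulfite to 1 mM and sodium bicarbonate to 6 mM at 45°C. Helpers follow at 35°C, at 100,000 per mL. Each dish receives 15–20 mL and cools for at least ten minutes.

With algal dilutions of 500, 250 and 125 cells/mL ready, they place a 47 mm, 0.2 µm polyethersulfone filter on each dish and promptly add twelve 10 µL drops. **The drops must dry completely**, which takes 30–60 minutes in a laminar flow hood. Dishes are sealed and kept upright under normal growth conditions, away from bottom heat, alongside undiluted spots and pour plates. If only those controls grow after about six weeks, another helper is worth trying.

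**3. What would show that a line is clonal and pure?**

An input of 1.25 cells should give about 1.25 colonies per spot, leaving exp(−1.25), or 29%, empty. Much poorer recovery makes clonality doubtful. Staff should move many separate colonies from these spots into 200 µL of medium each, then test 20 µL in 180 µL of marine broth. A pure line leaves broth clear for three days and has no chlorophyll-free cells on SYBR staining, before and after expansion. Contaminated lines are replated.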